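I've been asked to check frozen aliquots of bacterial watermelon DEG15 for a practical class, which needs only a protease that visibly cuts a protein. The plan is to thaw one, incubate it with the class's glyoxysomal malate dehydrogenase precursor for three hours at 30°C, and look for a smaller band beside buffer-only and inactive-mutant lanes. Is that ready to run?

This is a very forgiving substrate, and a forgiving test lets through enzymes that have lost their selectivity. This particular junction is cut correctly even by an unrelated protease. Bacterial DEG15 can produce the mature band while being unable to process other precursors bearing the same type of targeting signal.

That would mislead me if I meant to infer native signal recognition. But the class needs only visible proteolysis. The cutting may well come from DEG15's general protease activity, and the aliquots would be just as useful if it did. The planned controls already tell me whether the enzyme is responsible.

I'll run it as written. If the smaller band appears only with active enzyme, I'll record the stock as proteolytically active and hand it over.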